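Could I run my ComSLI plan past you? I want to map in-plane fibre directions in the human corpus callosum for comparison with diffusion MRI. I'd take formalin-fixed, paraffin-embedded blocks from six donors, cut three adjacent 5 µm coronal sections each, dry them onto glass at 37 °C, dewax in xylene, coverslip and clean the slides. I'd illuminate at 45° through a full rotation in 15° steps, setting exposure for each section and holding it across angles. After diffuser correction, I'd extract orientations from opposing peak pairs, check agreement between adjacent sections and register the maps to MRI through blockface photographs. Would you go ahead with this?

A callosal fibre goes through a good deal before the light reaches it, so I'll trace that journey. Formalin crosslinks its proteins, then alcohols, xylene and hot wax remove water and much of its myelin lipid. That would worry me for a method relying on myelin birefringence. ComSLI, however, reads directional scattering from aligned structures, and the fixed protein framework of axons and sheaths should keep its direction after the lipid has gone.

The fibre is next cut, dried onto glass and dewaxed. Drying at 37 °C is gentle, but will enough contrast remain once the wax has gone? Scattering depends on refractive index differences between fibres and their surroundings. An unstained section that has been cleared and coverslipped is almost transparent, so I expect this step to cost signal. Where fibres are sparse, fine and run in many directions, as in gray matter, the peaks could sink into noise, and I would want to scan before dewaxing.

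Your target, however, is the corpus callosum, which is densely packed white matter. Even 5 µm holds several layers of parallel axons, all scattering towards the same pair of angles. Those peaks should become dimmer without moving, and setting exposure for each section accommodates that. Coronal cuts also keep most fibres of the callosal body near the plane, and 24 angles are enough to locate their broad peaks.

Finally, the fibre has to be placed back in the brain. Blockface photographs help correct cutting distortion, and local folds or tears should appear as disagreement between adjacent sections. Since you need directions only in dense white matter, I would go ahead as planned.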